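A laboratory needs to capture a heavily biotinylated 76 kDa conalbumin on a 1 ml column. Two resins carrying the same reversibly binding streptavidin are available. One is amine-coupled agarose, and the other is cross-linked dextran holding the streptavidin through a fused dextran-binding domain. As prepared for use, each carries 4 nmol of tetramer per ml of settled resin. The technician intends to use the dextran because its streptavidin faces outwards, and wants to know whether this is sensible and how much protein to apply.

The amount a column retains follows from counting its working sites. Each millilitre holds D nmol of tetramer. Each tetramer offers about two sites to a bulky protein, since an occupied pocket probably obstructs its neighbour. A fraction E of those sites captures a target, and each nanomole of target weighs M ÷ 1,000 mg, where M is its mass in kDa. Therefore:

Capacity in mg/ml = D × 2 × E × M ÷ 1,000.

Orientation raises E because random amine coupling can block or damage sites. It becomes a poor guide when the fusion saturates its beads at a much lower D than chemical coupling achieves. Here both resins carry 4 nmol/ml as they will be used, so D cancels and efficiency decides. The technician's choice is right.

1. Take starting efficiencies of 0.75 for the oriented ligand and 0.5 for the amine-coupled ligand.

2. Calculate the capacities. The dextran gives 4 × 2 × 0.75 × 76 ÷ 1,000, or about 0.46 mg/ml. The agarose gives about 0.30 mg/ml.

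3. Keep the stated density. It already describes the working resin, so no further allowance for partial saturation is needed.

4. Multiply by the 1 ml bed and load to about 80%. This means applying roughly 0.36 mg of conalbumin to the dextran.

5. Confirm the estimate by overloading one column and allowing 30 minutes of contact. Subtract the protein in the flow-through and washes from the input to obtain the amount bound. Measure the eluate as well to see how much comes back.

The efficiencies are rough starting values with little evidence behind them, so let that measurement set the final load. The conalbumin carries many biotins, which suits the fusion resin, and the technician can go ahead and pack it.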